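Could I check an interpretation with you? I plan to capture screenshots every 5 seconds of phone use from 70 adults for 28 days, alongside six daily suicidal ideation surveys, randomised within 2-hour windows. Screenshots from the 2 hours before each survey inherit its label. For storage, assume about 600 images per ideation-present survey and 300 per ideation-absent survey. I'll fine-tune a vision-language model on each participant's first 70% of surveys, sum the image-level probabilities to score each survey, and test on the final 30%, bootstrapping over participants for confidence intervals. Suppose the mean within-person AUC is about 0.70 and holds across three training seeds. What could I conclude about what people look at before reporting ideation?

The step I would look at hardest is summing the image probabilities. That sum equals the number of screenshots multiplied by their mean probability, and your storage figures imply about 50 minutes of phone use before ideation-present surveys against 25 minutes before the others. A model that gave every image the same probability would therefore score ideation-present surveys twice as high on average.

Could that produce an AUC of 0.70? As a rough calculation, if log screenshot counts have a within-person standard deviation of 0.9 in each class, a twofold difference gives about 0.70 by itself. Less variable use would give more. Provided the difference holds within people, it could explain your whole result, and it would survive both new seeds and bootstrapping.

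Time of day is a second route, since clocks and dark mode are visible in screenshots and ideation may follow a daily rhythm. Its size is unknown here, but it would persist after you removed the count effect.

So you could not yet conclude anything about what people look at. The likeliest reading is that they use their phones more before reporting ideation. Rescore surveys using the mean probability or a fixed number of sampled images, then test on the same held-out surveys whether that score improves on a per-person baseline of screenshot count, time of day and day of week. A gain would support a signal in the screens themselves, which you would then need to characterise by coding their content.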